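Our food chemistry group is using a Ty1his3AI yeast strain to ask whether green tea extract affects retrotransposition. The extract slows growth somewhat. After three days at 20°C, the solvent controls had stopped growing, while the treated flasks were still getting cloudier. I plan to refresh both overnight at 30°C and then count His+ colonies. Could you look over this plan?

Start fresh cultures and omit the overnight refresh, which erodes the His+ fraction as cells double. Your controls have also reached stationary phase, where apparent rates can be some six times lower, so an inactive extract could look stimulatory.

Seed both groups at 5,000 cells/mL and grow them at 20°C to the same mid-exponential density, about 10⁷ cells/mL, however long each takes. This matches their doublings. Plate each immediately on selective and rich agar, and compare His+ colonies per viable cell. The bias under your extract is unknown, so confirm any effect at another exponential density.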